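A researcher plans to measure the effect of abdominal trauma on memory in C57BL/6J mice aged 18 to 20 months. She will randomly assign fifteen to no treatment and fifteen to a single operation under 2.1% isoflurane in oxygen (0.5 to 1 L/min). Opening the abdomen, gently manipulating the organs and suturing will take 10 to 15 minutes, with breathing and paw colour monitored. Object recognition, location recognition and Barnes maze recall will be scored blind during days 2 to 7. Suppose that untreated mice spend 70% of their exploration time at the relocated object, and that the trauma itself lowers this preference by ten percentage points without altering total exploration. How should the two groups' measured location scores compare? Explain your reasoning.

The operated mice should spend about 60% of their exploration time at the relocated object, compared with about 70% in untreated mice. Since chance is 50%, they would still prefer the moved object, but by half the margin.

Only the operated group receives isoflurane, so any lasting effect of the anaesthetic would add to that of the trauma. To widen the gap appreciably, however, a single exposure of roughly a quarter of an hour would have to impair memory at least two days later. Concern about persistent impairment in aged rodents mainly involves exposures lasting hours, repeated anaesthesia or accompanying hypoxia. Here the dose is an ordinary surgical one, delivered briefly in oxygen with breathing and colour monitored, and the drug is largely exhaled within minutes to hours. Its contribution by days 2 to 7 is likely to be small beside a ten-point effect.

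Total exploration is unchanged, so the lower score would not reflect less opportunity to inspect the objects. Random assignment and blind scoring also guard against systematic differences between the groups in starting ability or measurement.

With fifteen mice per group, the observed means will vary by a few points through sampling, but the expected result is about 60% versus 70%, reflecting poorer location memory after abdominal trauma.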